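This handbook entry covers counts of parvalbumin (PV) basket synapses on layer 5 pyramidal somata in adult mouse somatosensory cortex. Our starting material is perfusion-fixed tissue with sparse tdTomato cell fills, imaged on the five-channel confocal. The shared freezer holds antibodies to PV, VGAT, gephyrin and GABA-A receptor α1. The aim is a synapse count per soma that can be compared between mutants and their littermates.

1. Image the fill and all four antibodies, but hide gephyrin while counting. Up to about a third of real somatic inhibitory synapses lack detectable gephyrin, so requiring it undercounts and favours large boutons.
2. Mark every PV/VGAT bouton touching the reconstructed soma, expecting roughly 125. Try several size cutoffs, because strict ones preferentially exclude gephyrin-negative boutons.
3. Accept contacts with α1 between bouton and soma, since touching alone admits bystanders. Set distance limits against shifted-channel controls, because this confocal criterion needs validation.
4. Reveal gephyrin and score it through all planes. Over half of appositions may be negative, so never tune towards complete overlap. Strong dendritic signal at the same depth argues against poor staining.
5. Report appositions, confirmed synapses and the gephyrin-positive fraction per cell and mouse, so that scaffold changes cannot pass for synapse loss. Apply no fixed correction, as the fraction varies.
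6. Check some negative contacts by array tomography or serial electron microscopy, because the evidence is limited and results vary among labs.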